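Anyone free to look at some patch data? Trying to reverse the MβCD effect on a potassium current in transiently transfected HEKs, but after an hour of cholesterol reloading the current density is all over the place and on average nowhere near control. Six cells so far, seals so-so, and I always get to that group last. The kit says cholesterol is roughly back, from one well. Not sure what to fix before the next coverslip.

Fix the recording order first, and patch a reloaded coverslip next. Going last means that group probably gets the most tired cells and oldest solutions, and with mediocre seals and variable transfection, six cells can't tell you whether the rescue has failed.

I'd work through it in this order:

- Stagger treatments so every coverslip reaches the rig at the same interval after washing, spend no more than 30 to 40 minutes on each, and rotate the order daily. Give shams the same washes and serum-free time.
- Set quality limits beforehand, such as a seal above 1 GΩ and series resistance below 10 MΩ, compensated by 70 to 80%. At 5 nA, an uncompensated 10 MΩ costs you 50 mV. Measure at a fixed time after break-in, and use a blocker to separate your current from leak.
- Reduce expression scatter by splitting one transfection across all groups and choosing isolated cells with similar, moderate fluorescence, if you have a marker.
- Check cholesterol in at least three wells per group, washed thoroughly and normalised to protein. Leftover complex can make one well look restored, and overshoot can itself suppress some potassium channels.

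The quickest test is to run reloaded cells first and a sham last. If the late sham is just as messy, timing is your problem. You can also plot your existing current densities against seal and series resistance right now, and check whether odd capacitance readings explain the outliers.

If reloaded cells seal badly even when they go first, wash more thoroughly and try half the concentration of complex, or 30 minutes of loading. If expression scatter still dominates, a stable line is the best fallback.

Aim for roughly 10 to 15 good cells per group across at least three transfections. If the current still hasn't recovered with cholesterol confirmed normal, test cholesterol-balanced MβCD to see whether the cyclodextrin is doing something besides depletion.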